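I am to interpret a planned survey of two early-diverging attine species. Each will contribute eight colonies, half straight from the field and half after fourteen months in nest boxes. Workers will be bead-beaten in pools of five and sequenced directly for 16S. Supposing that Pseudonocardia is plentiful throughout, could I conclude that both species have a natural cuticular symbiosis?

I needn't worry about culturing magnifying a rare strain, since nothing will be cultured. But I would be inferring location from total recovery, which awards one compartment its neighbour's contents. Uptake assays go wrong this way when bacteria outside a macrophage survive the antibiotic and are counted as swallowed.

My version is inside out: internal bacteria would be scored as external, making the cuticular partnership look too widespread and too old.

So I couldn't conclude that. Early-diverging attines carry gut Pseudonocardia nearly identical to the cuticular kind. Nor would the boxed colonies confirm anything, because captives can gain surface strains that wild ants lack, however faithfully Acromyrmex keeps its own. I'll request separate sequencing of guts and propleural plates from young workers and foragers preserved at collection. Consistently positive field plates will mean presence, and well-sampled negative ones absence. Until then, I'll enter "unknown".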